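Someone labelling a guide RNA for imaging would naturally assume that either end will take the dye. Yet with Cas13, dye on the end that the protein grips can eliminate labelling, while dye on the targeting end improves it. Disturbed folding or recognition is the likely reason.

A chemist comparing peptide fibers might equally assume that using the same dyes throughout cancels their influence. But apparent mixing can shift when two building blocks exchange dyes, probably because each responds differently. In both fields, a label's effect depends on what it touches.

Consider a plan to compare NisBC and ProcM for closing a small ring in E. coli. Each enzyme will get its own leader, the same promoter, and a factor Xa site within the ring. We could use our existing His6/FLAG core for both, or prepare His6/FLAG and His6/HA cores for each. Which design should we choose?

The first design holds a label constant while changing its partner. FLAG lies next to the site of enzyme action, like the dye on the guide, and the two enzymes need not be equally affected, like the two building blocks. The likely error is to understate ProcM and conclude that it cannot close this ring. Unlike the fiber chemist, we cannot simply omit the labels, because the assay reads their linkage.

Choose the second design. Tags form part of the substrate and need reconsidering with each synthetase. A FLAG reporter that NisBC modifies well can show no cyclization with ProcM, whose tolerance of natural cores does not guarantee tolerance of epitopes. The more neutral HA can rescue it, although charge has not been separated from other sequence effects. Run all four combinations with enzyme-free controls, expressing digested signal as a percentage of mock-digested signal. Report each tag separately, and use the HA result before ruling ProcM out.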